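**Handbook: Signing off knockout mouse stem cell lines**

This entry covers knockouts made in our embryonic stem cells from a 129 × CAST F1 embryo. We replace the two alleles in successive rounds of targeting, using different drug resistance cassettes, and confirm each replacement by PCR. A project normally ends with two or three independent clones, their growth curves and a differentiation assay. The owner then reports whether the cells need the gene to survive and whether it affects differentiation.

Complete these steps before making either claim. Steps 2 and 3 matter most, because clones can agree through recurrent loss of heterozygosity (LOH), which cassette PCR does not reveal.

1. **Log every attempt and recovered clone.** A difficult second round warns that only unusual cells may tolerate the knockout. An easy round does not rule out LOH.
2. **Sequence every null, the starting line and controls.** Include each first-round intermediate and lines targeted at other genes. Without them, you cannot tell when a change arose or whether it is peculiar to nulls.
3. **Map allele balance on all autosomes.** At sites heterozygous in the starting line, plot alternate reads / total reads. Runs near 0 or 1 mean that only one haplotype remains, which could alter survival or differentiation. Examine the target's flanks for tracts below a kilobase.
4. **Calculate copy number.** Use 2 × window depth / median nuclear depth in windows of roughly 500 bases. This separates copy-neutral LOH from chromosome loss and exposes gains. Depth alone would miss copy-neutral tracts.
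5. **Line up boundaries and haplotypes across clones.** Comparable LOH in controls implicates targeting or culture. LOH found only in nulls, especially if always 129 or always CAST, suggests selection. A few clones can coincide by chance.
6. **Fit the claim to the genomes.** Nulls with preserved heterozygosity and no other suspect changes support dispensability in the conditions tested. If all have large LOH, record viability in that background only, and flag the differentiation result as confounded.
7. **Resolve survival directly.** Remove or silence a covering copy in cells verified to be heterozygous. Sequence survivors, since they too may have been selected.
8. **Resolve function separately.** Assay sequenced one-allele or partial-function lines, or compare each null with its own add-back. Rescue establishes a role in that clone's background, but cannot establish that the starting line would survive the knockout.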